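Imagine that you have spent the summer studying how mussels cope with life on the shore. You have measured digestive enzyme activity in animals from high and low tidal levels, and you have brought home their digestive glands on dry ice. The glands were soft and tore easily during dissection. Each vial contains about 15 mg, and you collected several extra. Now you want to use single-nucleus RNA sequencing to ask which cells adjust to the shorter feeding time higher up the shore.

Before you choose a lysis buffer, ask how much lysis is left to do. In shrimp hepatopancreas, another fragile digestive organ, a freeze and a thaw in buffer are enough to let the nuclei out. Give those bare nuclei the routine five to ten minutes in 0.03% Tween-20 and you may have nothing worth sequencing. Inhibitors of RNases and proteases block enzymes, so you should not expect them to stop a detergent.

That knowledge is qualitative, and it may not carry over to mussels. Your extra vials let you find out. Prepare one with Tween and, most importantly, one with no detergent at all.

Here is how you do the second. Your stock is 146 mM sodium chloride, 10 mM Tris-HCl at pH 7.5, 1 mM calcium chloride and 21 mM magnesium chloride. To 2 mL, add 20 µL of 2% BSA and 1.86 mL of nuclease-free water, and call that your isolation buffer. Separately, dilute some stock by half and bring it to 40 U/mL RNase inhibitor. That is your wash.

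Tip the frozen gland into 1 mL of isolation buffer on ice, so that it thaws there. Give it one minute with spring scissors, thirty seconds with a P1000 and thirty with a P200. Do not leave it to incubate. Send it through a 40 µm strainer and then a 20 µm one, because debris blocks microfluidic channels. Rinse your well and both meshes with another millilitre, add 3 mL of wash, and spin at 500 g for five minutes at 4°C. Allow 20 µL of wash per milligram for resuspension, which here makes 300 µL.

Now stain both preparations and look for unbroken, smooth nuclei with little debris. Treat the timings and salts as adjustable. Swelling should prompt you to try salts at stock strength, and blebs tell you to be gentler. If nuclei are scarce, resist chopping harder unless you actually see them caught inside cells or fragments.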